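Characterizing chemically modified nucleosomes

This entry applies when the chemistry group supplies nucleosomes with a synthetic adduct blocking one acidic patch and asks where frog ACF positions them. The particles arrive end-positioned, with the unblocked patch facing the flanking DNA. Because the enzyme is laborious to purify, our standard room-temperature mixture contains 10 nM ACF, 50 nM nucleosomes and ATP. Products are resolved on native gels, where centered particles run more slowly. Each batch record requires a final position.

1. Schedule about 90 hours of sampling, even if the band settles within the first hour. Collect at 0, 1, 4, 16 and 60 minutes, then at 4, 17, 48 and 90 hours. ISWI motors move the octamer toward the functional patch, so the band should rise at the center and fall toward the far end. With limiting enzyme, the fall can require overnight to days, and a short assay would wrongly record normal centering.

2. Set up a companion reaction with 125 nM ACF, including 15- and 30-second samples. It reveals the probable destination much sooner. ACF binds in pairs, and the share of nucleosomes holding a pair cannot exceed enzyme/(2 × nucleosomes), which is one tenth in our standard mixture.

3. Include unmodified symmetric nucleosomes as the reference for true centering. Also keep a sample without ATP for the full period, since days of incubation may allow spontaneous sliding or disassembly.

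4. Express the centered, end-positioned and free DNA bands as fractions of their lane, which corrects for loading. Do not dismiss ATP-dependent free DNA or hexasomes, because sliding off an end appears to destabilize the particle.

5. Record an endpoint only when late samples several-fold apart in time agree and resemble the companion reaction. Matching one- and two-hour lanes do not qualify. Treat a mismatch between enzyme levels as an incomplete reaction until shown otherwise.

6. If movement stops, add new ATP to one aliquot and new enzyme to another, because exhaustion also produces a plateau. If movement continues at the last sample, enter only its direction.

7. Locate the octamer by histone-DNA cross-linking. Mobility cannot tell the two ends apart, and the octamer may overhang an end by a few tens of base pairs.

8. Shorten the schedule only after a pilot supports doing so. The timing is based on qualitative evidence for the Drosophila complex, and frog enzyme, a more active preparation or a warmer room may change it.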